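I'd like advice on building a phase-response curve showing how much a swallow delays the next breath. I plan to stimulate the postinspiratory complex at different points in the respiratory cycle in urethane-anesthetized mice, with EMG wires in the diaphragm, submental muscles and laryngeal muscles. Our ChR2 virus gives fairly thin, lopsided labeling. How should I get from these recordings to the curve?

Sort the events first. With labeling like yours, light can drive both upper airway channels in a reversed swallow lookalike, which would contaminate your curve. Use several pulse lengths from 40 to 200 ms, and calculate laryngeal peak time minus submental peak time for each response. Swallows give positive values and hold their duration. Responses that give negative values and stretch with the pulse should be reported separately as ambiguous. Then, for swallows only, divide the stimulated cycle's length by the preceding cycle's length and plot that ratio against stimulus phase.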